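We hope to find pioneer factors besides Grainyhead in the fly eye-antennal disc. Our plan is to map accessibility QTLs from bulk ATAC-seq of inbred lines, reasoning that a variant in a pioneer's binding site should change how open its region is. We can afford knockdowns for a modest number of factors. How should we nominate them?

The standard screen compares QTLs with control SNPs over all peaks at once, which finds Grainyhead but leaves out other candidates in this disc. Run it, then repeat it within each cell population's region set, defined from a separate single-cell ATAC atlas. Confine both QTLs and controls to the set being tested, and correct across every motif and set combination. The new hits are leads whose pioneer activity needs experimental testing. If the real sets contribute clearly more motif families than randomly reshuffled sets, include those factors in your knockdowns.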